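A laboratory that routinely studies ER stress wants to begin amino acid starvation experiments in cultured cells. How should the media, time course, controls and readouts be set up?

Start with leucine withdrawal, keeping your usual ER stressor as a positive control.

1. Use dropout medium with 10% dialysed serum, since ordinary serum supplies amino acids. Restore the amino acid for fed controls.
2. Refeed cells at about 70% confluence two hours beforehand, then wash every group twice with warm PBS.
3. Sample at 0, 0.5, 1, 2, 4, 8 and 24 hours. Expect phosphorylation within an hour, ATF4 at two to four, and transcripts at four to eight.
4. Blot phospho-GCN2, phospho-eIF2α, their totals and ATF4, plus phospho-S6K for mTORC1. Measure ASNS and CHOP by qPCR.
5. Confirm dependence with GCN2 knockout or inhibition. PERK and XBP1 splicing should stay quiet.

Expect smaller inductions than with thapsigargin, and trust ATF4 over the often subtle eIF2α change.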